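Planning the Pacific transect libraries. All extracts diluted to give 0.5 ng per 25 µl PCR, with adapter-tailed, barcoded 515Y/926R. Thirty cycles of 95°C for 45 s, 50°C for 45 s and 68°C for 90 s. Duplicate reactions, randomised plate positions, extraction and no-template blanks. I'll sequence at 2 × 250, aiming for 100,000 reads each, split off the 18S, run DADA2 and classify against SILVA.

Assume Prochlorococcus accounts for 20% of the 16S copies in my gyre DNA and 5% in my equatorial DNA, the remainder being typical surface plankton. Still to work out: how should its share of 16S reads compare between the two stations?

Let's put 20% and 5% on the board and ask what could move them. We're starting from shares of 16S copies in extracted DNA, so lysis efficiency and operon number are already accounted for.

The main candidate is unequal amplification over thirty cycles. Large biases usually come from primer mismatches or extreme templates. Here, 515Y/926R matches Prochlorococcus and the dominant surface groups, including SAR11, well, and annealing at 50°C is forgiving. Our 0.5 ng supplies roughly a hundred thousand templates, so random early sampling matters little.

Suppose Prochlorococcus nevertheless amplifies 1.5 times as well as everything else overall. We get about 27% and 7.3%, a ratio of 3.7. If it amplifies two-thirds as well, we get 14% and 3.4%, a ratio of 4.2. To erase the contrast, its relative recovery would have to differ nearly fivefold between stations, which is implausible with typical plankton and identical reactions.

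Next we check the denominator. Splitting off 18S removes molecules that were never in our percentages. Chloroplast 16S is different, because discarding it could raise the Prochlorococcus share more at the equator. We keep it if our starting percentages include it, and even removing a fifth of the equatorial reads would only turn 5% into about 6%. The roughly 410-base amplicon merges comfortably at 2 × 250, provided we don't overtrim.

We should therefore see about four times the share in the gyre, near 20% against 5% of 16S reads, after summing all Prochlorococcus sequence variants. The individual percentages may shift modestly, but the plan should preserve the contrast.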